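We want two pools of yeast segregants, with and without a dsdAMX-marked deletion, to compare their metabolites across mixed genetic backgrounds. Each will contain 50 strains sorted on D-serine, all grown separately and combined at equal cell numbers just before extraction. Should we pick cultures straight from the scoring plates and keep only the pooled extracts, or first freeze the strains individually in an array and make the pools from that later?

Fast growers taking over is the usual fear with pools, but yours are combined only after growth. The more important feature is that mixing is irreversible, and membership rests on one indirect test. Once individuals are merged, a wrongly admitted one can't be traced or removed, and simply draws its group's average toward the other.

If a tenth of each pool belonged in the opposite one, a metabolite difference would shrink by about a fifth, and you could dismiss real changes as too small. Clean controls and an even split wouldn't warn you.

Take the array, and use the pause to verify it. Plate scoring of dsdAMX can be markedly less trustworthy than scoring of antibiotic markers. The supporting evidence is slight, and the cause and direction are unresolved, so test candidates for both pools. Do colony PCR on each stock, combining a flanking primer with cassette and native-gene primers that give different sizes, alongside both parents and a no-template control. Repeat failed reactions, restreak and check the ploidy of anything with two bands, and pool only the strains whose genotype is settled.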